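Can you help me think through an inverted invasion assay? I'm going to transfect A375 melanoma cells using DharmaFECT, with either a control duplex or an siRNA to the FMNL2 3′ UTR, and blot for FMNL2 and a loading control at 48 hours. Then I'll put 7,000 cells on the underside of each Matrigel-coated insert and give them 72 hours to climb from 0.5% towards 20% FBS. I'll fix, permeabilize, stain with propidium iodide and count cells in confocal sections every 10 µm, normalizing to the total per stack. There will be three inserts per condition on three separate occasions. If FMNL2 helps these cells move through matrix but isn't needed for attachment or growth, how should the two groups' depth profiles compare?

Cells in this assay start beneath the filter, cross its pores and climb into the Matrigel, so impaired movement leaves a larger share near the membrane. Normalizing to the stack total largely removes differences in cell number, provided every stack starts at the same plane relative to the filter.

Suppose the conclusion proved wrong despite a convincing blot and a normal control duplex. The step neither checks is what else the siRNA silences. FMNL3 is an obvious candidate, but its similarity to FMNL2 lies mainly in the coding sequence, and a duplex against the much more divergent 3′ UTR is unlikely to cleave both messages. Seed-mediated repression of other genes remains possible. It is usually modest, however, and would have to promote invasion enough to cancel the loss of FMNL2 to overturn the predicted direction. It bears more on attributing an observed defect than on this prediction.

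A false negative could instead trace back to timing, since the blot is taken at 48 hours and the assay ends at about 120. Dividing A375 cells dilute siRNA, so some protein may return. Erasing the difference would require recovery early in the assay, whereas a good knockdown commonly lasts four to five days. Because depth accumulates over the whole period, late recovery should only narrow the gap. A parallel blot at 120 hours would show its extent.

The FMNL2-depleted profile should therefore be shifted towards the membrane, with a larger fraction of cells in the first few sections and a steeper decline with height. Controls should have a longer tail into the gel, a greater mean distance and a larger fraction beyond a preset height, such as 30 µm. Total counts, including cells at and beneath the filter, should be similar. Expect a partial reduction in invasion. Rescue with FMNL2 lacking its 3′ UTR would secure the attribution.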